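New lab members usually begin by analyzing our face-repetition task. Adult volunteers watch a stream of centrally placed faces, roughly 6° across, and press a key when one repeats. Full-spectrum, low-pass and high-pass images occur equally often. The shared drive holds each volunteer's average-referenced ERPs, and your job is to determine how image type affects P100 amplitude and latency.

1. **Score all image types at PO7 and PO8.** High-pass faces like ours can make the traditional sites, O1, Oz and O2, swing negative, so including them can artificially reduce that condition's P100.

2. **Before scoring, check polarity one condition at a time.** View all five channels and the scalp maps, because a combined average can bury an inversion. Other labs' experience is mixed, so let a positive-going peak in every condition determine which channels qualify. Never choose by effect size.

3. **Fit one generous window around all the peaks.** Begin at 60 to 140 ms and extend it as required. The high-pass response has no dependable rank in timing or size.

4. **Log the highest local maximum per volunteer, condition and channel.** A plain maximum may be just the window's endpoint.

5. **Review every pick.** It must precede the N170 at P7 and P8, or it could be a rebound. Missing peaks need a polarity check, and crowding at an edge means widening everyone's window.

6. **Model amplitude and latency by spatial frequency and hemisphere.** Treat both as repeated factors, since each volunteer supplies every combination.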